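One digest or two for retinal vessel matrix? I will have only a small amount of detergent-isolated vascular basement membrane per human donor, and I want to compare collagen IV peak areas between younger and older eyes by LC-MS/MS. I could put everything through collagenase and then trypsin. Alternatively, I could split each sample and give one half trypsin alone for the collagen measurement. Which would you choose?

Most people would split the sample, reasoning that collagenase will leave hardly any collagen IV to measure. That underpredicts the signal. In these membranes, it remains one of the leading components after both enzymes, provided you analyze the whole digest. Its chains supply roughly an eighth to a fifth of the matrix peak area.

Nobody is sure why. The non-collagenous NC1 domains, which purified collagenase spares, may give intense peptides, or the protein may be so plentiful that a small remainder still ranks high. In either case, the share may understate the actual content.

Carry the collagenase liquid through reduction, alkylation and trypsin digestion, because it contains released collagen IV. Check that nothing insoluble remains, desalt everything, and search with trypsin specificity. Divide the collagen IV area by the total for matrix proteins only, as cellular material varies between preparations.

Run a few pilot replicates to establish your share and chain ratio. If the signal is strong, as expected, choose the single digest and prepare both age groups identically.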